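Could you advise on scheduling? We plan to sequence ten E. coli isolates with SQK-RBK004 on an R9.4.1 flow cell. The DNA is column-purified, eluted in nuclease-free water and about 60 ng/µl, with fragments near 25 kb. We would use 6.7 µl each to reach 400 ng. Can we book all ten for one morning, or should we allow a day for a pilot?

Your extract will make up most of each reaction, and when that happens, substances dissolved alongside the target can slow the enzyme. Qiagen's EZ1 elution buffer reportedly does this to rapid libraries above 2 µl, possibly because of azide. Its users should stop at that volume even if they miss 400 ng, since about 125 ng can close a chromosome.

That restriction needs the buffer to be present, however, and your DNA is in water, for which the whole 7.5 µl is available. Book the single morning, with no pilot. Combine 6.7 µl of each extract with 0.8 µl of water, barcode as usual, and sequence to at least 50× per isolate.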